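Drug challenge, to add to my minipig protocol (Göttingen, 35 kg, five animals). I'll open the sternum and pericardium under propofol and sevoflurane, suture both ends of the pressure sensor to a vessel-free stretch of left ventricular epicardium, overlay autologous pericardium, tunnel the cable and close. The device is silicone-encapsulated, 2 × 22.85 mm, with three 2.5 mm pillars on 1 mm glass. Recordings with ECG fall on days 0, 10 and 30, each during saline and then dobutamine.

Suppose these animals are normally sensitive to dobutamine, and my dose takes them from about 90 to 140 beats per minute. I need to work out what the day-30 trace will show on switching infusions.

By day 30, some fibrous tissue will surround the sensor. Could rubbing or tethering impair the contraction beneath it? That would require deep scarring or substantial restraint, and this narrow, silicone-covered strip moves with the wall and avoids the coronary vessels. Superficial fibrosis may change absolute amplitude, but saline and dobutamine are compared within one session, through the same capsule. The muscle should still contract faster and harder under β1 stimulation.

On switching to dobutamine, the pulses should therefore close up over several minutes from about 0.67 to 0.43 seconds apart, remaining one per QRS complex, with steeper upstrokes and probably greater amplitude.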